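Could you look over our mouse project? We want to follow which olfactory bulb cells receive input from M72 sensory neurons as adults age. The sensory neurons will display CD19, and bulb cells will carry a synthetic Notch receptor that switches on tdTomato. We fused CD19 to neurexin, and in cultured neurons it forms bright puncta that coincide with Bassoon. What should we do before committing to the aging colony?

First find out whether the ligand labels cells it should not. In flies, neurexin fusions mark neurons of the wrong glomeruli despite presynaptic enrichment, probably through residual ligand at nonsynaptic contacts. Bassoon overlap cannot exclude that.

Build two alternatives, with CD19's extracellular domain after synaptobrevin's transmembrane segment or at syndecan's amino terminus. Pair them with a receptor carrying neuroligin's intracellular domain. Support for these designs comes from a few fly glomeruli and labs report mixed results, so mice need their own test.

Express each ligand in M72 neurons, put the receptor in mitral cells throughout the bulb, and make tdTomato membrane-bound. Trace each labeled cell's primary dendrite and count those ending in other glomeruli. Reject any ligand exceeding the background in mice without the ligand driver.

Then compare correct labeling with expected cell numbers, staining for receptor before interpreting gaps. Vary ligand dose and repeat the specificity count. Report the fraction of bulbs showing each partner for each ligand, and confirm new partners by electron microscopy or paired recordings.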